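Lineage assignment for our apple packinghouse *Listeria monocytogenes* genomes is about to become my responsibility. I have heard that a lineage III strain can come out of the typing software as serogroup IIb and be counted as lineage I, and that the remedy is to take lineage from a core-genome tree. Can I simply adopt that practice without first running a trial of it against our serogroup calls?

Yes, I can. ORF2819 gives the IIb call and occurs beyond lineage I, so a lineage III strain such as ST1512 gets the wrong lineage from its serogroup. Core-genome phylogeny corrects that. Most of our IIb clones will probably stay in lineage I, but a trial would only tell me how many exceptions we happen to hold.

I need a neighbor-joining tree of pairwise core-gene allele differences, with references from all four lineages to label it. I will use it from the first batch and let it overrule the serogroup.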